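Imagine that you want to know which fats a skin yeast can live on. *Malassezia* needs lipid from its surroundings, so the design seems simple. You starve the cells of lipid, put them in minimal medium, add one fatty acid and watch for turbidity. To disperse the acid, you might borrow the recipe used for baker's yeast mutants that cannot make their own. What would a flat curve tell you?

Calling that acid unusable could be wrong. The borrowed recipe uses Brij-58, in which starved *Malassezia* can fail to grow on usable acids. We don't know why, and evidence is thin beyond *M. furfur* on oleic acid.

Reference strains of *M. furfur* and *M. pachydermatis* grow on 1 mM oleic or palmitic acid in 1% Tergitol NP-40, which cannot sustain them alone. So start with that mixture, and include detergent-only cultures to expose growth on leftover lipid. With other strains, compare both carriers, with and without oleic acid, before believing a negative.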